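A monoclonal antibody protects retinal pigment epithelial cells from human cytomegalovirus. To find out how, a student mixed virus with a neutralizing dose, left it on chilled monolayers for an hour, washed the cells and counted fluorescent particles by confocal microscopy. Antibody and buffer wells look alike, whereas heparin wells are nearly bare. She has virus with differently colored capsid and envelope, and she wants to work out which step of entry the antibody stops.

Calling this a post-attachment block could assign to penetration a loss that really occurs at attachment. Chilled cells may mostly show tethering to heparan sulfate, which is all that the heparin control validates. Firmer receptor binding develops at 37°C, so an inhibitor with no effect on ice can still halve the particles that warm cells retain.

Consider how capsids reach the cytoplasm. A cell retains N particles, and a fraction f of them penetrate, so delivery is N × f. Dividing treated by control gives:

A = N(treated) / N(control)

P = f(treated) / f(control)

Relative delivery ≈ A × P

Infection happens at 37°C, so the cold count cannot stand in for N. Measure the terms as follows.

1. Preincubate virus for two hours at 37°C with buffer, antibody or a matched inactive antibody. Divide each mixture among cold, warm and infectivity assays.
2. Bind the cold portion on ice for 60–90 minutes, then wash and fix.
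3. Put the warm portion directly on cells at 37°C for 20 minutes. Change to medium with the same treatment, and fix 100 minutes later.
4. Obtain N by counting all surface and internal particles, without protease stripping.
5. Obtain f from the share of capsids lacking envelope signal.

Reduced cold binding indicates impaired initial attachment. Normal cold binding with low A suggests impaired stable attachment. Normal binding in both arms with low P supports a penetration block. Effects can coexist and differ between cell types, and infection far below A × P leaves part of the block unexplained.

To check a later block, add antibody after cold binding, warm the cells, and see whether a brief polyethylene glycol pulse restores infection without boosting controls. Rescue implicates fusion or preceding uptake, but does not exclude an attachment effect.

Evidence for the temperature discrepancy is thin, and its cause is unproven. Run an early time course to check whether degradation explains a low A.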